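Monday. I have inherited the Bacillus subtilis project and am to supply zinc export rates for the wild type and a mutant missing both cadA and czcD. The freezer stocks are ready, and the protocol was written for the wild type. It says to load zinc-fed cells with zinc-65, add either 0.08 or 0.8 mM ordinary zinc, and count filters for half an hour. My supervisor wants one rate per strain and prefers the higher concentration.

A quick run at 0.8 mM could make me mistake overload for weak export. That zinc enters the cells, where it may inhibit them and dilute the tracer, so more chase could release less label. I need each strain's half-inhibitory concentration for growth first. I will start near a tenth of the mutant's value, keep a large excess over tracer, and test several doses, measuring total zinc by ICP-MS before and after. The slowdown is not established for this species, but if label loss slows while zinc soars, I will lower the dose.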